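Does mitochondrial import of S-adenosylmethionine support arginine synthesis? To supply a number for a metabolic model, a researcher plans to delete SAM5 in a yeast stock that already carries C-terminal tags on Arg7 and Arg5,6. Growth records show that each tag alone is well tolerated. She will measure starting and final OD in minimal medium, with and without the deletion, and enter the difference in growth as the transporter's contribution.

Define growth as D = log2(final OD / starting OD). In each genotype, observed D equals untagged D minus the tags' cost. Her difference therefore equals the deletion's effect minus the change in that cost.

The costs need not cancel. Tagged Arg7 with Arg5,6 can make sam5Δ cells auxotrophic, whereas tagged Arg2 with Arg5,6 can fail with SAM5 intact, although cleavage should spare Arg2's partner. Known contacts cannot predict the cost.

Because the evidence covers one background, measure untagged, single-tagged and double-tagged strains in both genotypes, washed and rediluted, with and without 1 mM arginine. Give the model the untagged difference.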